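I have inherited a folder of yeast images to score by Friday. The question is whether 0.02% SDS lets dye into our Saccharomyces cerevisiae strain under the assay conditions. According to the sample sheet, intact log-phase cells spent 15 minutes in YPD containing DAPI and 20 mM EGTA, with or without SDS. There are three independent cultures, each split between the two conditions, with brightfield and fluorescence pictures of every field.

The EGTA in both tubes is what catches my eye. Dye uptake undercounts wounds when free calcium is available, because yeast appear to reseal before much dye gets through. With ordinary medium I would worry about missing most of them and ask for a repeat with a chelator. Here calcium was already chelated throughout the exposure, so a plain count of stained cells will do.

Nor do I need to locate bud scars. They matter when the readout is Annexin V binding to exposed phosphatidylserine, and I am scoring dye inside the cell.

First I will make sure that exposure and illumination match across the folder, then hide the sample names from myself. I will outline cells in brightfield so that dark ones are as likely to be included as bright ones. A mother with an attached bud will count as one cell throughout, and obviously lysed cells will get their own column.

Next I will set a single cutoff for bright nuclear staining, above the faint signal of most cells in a reference field without SDS, and apply it everywhere. A few hundred cells per sample should be enough to see a large effect.

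Then I will work out 100 × (DAPI-positive cells) / (all cells scored) for each tube. I will plot the three pairs and their differences, treating cultures as the replicates. The tubes without SDS show how much uptake comes from the medium and handling. If they are low and their partners are consistently high, I can say that SDS permeabilizes this strain in this assay.

Finally, I will put the medium in the figure legend. EGTA may make cells more sensitive, so my percentage belongs to these conditions and is not an exact wounding rate for plain YPD. That matches the question I was given, and I can start counting.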